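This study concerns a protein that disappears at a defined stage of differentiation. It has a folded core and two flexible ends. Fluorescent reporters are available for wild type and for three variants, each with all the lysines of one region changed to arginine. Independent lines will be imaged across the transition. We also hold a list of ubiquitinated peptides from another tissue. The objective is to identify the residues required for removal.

A regional variant that disappears on time will be classified as unresolved. Its other substitutions may cancel a stabilizing change, so discarding the region could discard the answer. Additional lines would share that bias.

We will rank lysines by observed ubiquitination, including those in unresolved regions. The leading candidates will be mutated individually and as one small set, with as few core changes as possible.

Each variant's abundance will be compared with wild type before the transition and in cells that normally keep the protein. Low starting signal will make disappearance especially uninformative, but normal signal will not clear a region.

The outcome will be the fraction of stage-matched cells retaining fluorescence, reported by line. Persistence must recur across lines. A positive set will be divided into the suspected site and the remainder, and persistence with only the former will localize the effect. If all singles fail, we will test small combinations.

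Evidence for this masking comes from one protein, and its frequency is unknown. Only a positive result will assign a site.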